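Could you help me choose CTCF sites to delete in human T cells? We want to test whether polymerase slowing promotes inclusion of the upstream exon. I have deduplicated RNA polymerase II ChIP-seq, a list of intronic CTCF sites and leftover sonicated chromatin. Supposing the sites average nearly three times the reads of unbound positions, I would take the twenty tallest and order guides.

Hold the order, because that ranking may select for abundant starting chromatin. In human cells these sites are already over-represented in input, which raises averaged polymerase reads two- to threefold. Sequence your leftover chromatin with the same protocol to similar depth. Plot it beside the ChIP at bound and unbound positions, and compare deduplicated ChIP reads per input read. If the rises match, the average gives no support for slowing, although a few loci could still be real. Even an excess needs confirming, so choose sites that exceed input without an input dip and show a coincident sense-strand GRO-seq peak.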